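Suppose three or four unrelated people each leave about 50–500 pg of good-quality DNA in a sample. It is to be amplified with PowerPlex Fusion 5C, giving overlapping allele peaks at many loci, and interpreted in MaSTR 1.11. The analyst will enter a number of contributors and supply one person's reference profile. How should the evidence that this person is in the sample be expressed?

Use the Overall likelihood ratio (LR), whose form follows from how a mixture arises.

Each donor supplies a whole genome, so the person occupying contributor position k at one locus occupies it at all the others. Let L(k) be the whole-profile LR with our person held there. Contributing at all means occupying one of N positions. Giving these equal prior weight yields

Overall LR = [L(1) + … + L(N)] / N.

This is the quantity we want, despite its "sub-sub-source" label. The Simple LR, labelled "sub-source", disregards position and so runs higher. With N one too large, it awards non-contributors roughly 10,000 up to tens of billions, whereas Overall leaves them at about 1 or less.

The formula still depends on N. With N one too small and no known donor, there are too few positions, and most real minor or equal donors fall below 1. Repeating the calculation at each plausible N displays that dependence, though its practical gain for unknown samples is an open question. When N is in doubt, therefore, calculate Overall for each candidate and disclose any reversal.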